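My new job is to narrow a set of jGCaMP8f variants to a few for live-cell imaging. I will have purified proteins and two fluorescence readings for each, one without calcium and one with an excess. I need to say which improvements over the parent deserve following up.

Cells contain magnesium, so my buffer should too. At 2 mM, it raises jGCaMP8f's calcium-free glow and wipes out some three quarters of the range, while F366H and F366A get off much more lightly. Without it, I could mistake a good variant for a trivial gain.

Even so, purified ranges won't forecast every cell type, and magnesium tolerance is only one possible reason F366H does better in cells. I'll include 2 mM MgCl₂, shortlist by saturated over calcium-free fluorescence, and let a comparison with the parent in our own cells pick the winner.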